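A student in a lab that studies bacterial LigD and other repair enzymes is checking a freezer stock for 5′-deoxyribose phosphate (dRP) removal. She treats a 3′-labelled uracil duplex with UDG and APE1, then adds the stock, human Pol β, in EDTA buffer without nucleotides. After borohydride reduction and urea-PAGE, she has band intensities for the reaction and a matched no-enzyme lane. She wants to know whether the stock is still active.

**1. When can this buffer hide a working dRP lyase?**

It does so when the enzyme needs the one-nucleotide gap left by UDG and APE1 to be filled first. *Bacillus subtilis* LigD appears to work this way, and so requires either Mn²⁺ with the templated nucleotide or DNA supplied as a filled nick with a dangling dRP.

**2. Does the student need to change her reaction?**

She does not, because her enzyme is Pol β. It removes dRP directly from gapped DNA by chemistry that needs no metal. Preventing synthesis therefore does not prevent release, and the gel she already has answers her question.

**3. How should she judge the stock?**

She should calculate P/(P + S) for each lane, where P is the 5′-phosphate product and S is the remaining dRP strand, leaving uncut DNA out of the total. Some dRP is lost spontaneously, so she corrects for the fraction in the no-enzyme lane. Release clearly above that background indicates an active stock. Release at background means that the stock has no detectable lyase activity at the concentration tested.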